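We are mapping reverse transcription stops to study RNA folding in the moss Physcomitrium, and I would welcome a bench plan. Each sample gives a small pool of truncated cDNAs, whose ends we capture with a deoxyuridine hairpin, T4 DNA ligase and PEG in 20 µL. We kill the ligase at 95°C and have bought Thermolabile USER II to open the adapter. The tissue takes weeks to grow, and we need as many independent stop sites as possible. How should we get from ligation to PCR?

Your first instinct will probably be to add the enzyme to the same tube and avoid any transfer. Unfortunately, that leaves about 90% of captured cDNAs as poorly amplifying hairpins. Unligated adapter digests well in ligation buffer, so testing it would not warn you. Purifying first yields several times more usable molecules.

1. Use an adapter whose deoxyuridine lies in the stem, as the loop is cut less efficiently.
2. Add 30 µL water to the cooled ligation, bind it to a silica column suitable for short single strands, and elute with 16 µL water.
3. Mix in 2 µL 10× CutSmart and 2 µL USER II (1 U/µL), and hold at 37°C for 15 minutes.
4. Use a second column to remove the cut adapter pieces, then titrate your PCR cycles.

Nobody has pinned down the inhibitor, and extra enzyme is not a proven remedy. Before committing moss samples, carry a defined-length mimic through everything, including heating, and compare equal loads on a denaturing gel. Cleavage equals 1 − (intact ligated band with enzyme / intact ligated band without). Check recovery separately, since tiny inputs may lose more than the usual tenth per column.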